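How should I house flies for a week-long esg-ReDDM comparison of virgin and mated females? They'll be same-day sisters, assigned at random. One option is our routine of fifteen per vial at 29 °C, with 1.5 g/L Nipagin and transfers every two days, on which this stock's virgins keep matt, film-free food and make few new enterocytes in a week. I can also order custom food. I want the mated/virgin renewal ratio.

**Best answer:** Age mismatch is what people usually warn about, and same-day sisters remove it.

Your groups will also differ in whether offspring share their food, and a treatment that alters the housing can leave controls stressed. Virgin vials in some facilities grow slime, probably because larvae aren't there to break up the surface. Renewal then rises in virgins and eats into the apparent mating effect.

For that to happen, microbes have to overgrow and stimulate the gut. You describe clean food and low virgin renewal with the same stock, conditions and duration, which is exactly the baseline you need. Extra Nipagin has nothing to correct.

Use your routine for both groups: fifteen per vial, 1.5 g/L Nipagin and transfers every two days. Start tracing in both together, score new enterocytes on day seven, and calculate the ratio with vials as replicates.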